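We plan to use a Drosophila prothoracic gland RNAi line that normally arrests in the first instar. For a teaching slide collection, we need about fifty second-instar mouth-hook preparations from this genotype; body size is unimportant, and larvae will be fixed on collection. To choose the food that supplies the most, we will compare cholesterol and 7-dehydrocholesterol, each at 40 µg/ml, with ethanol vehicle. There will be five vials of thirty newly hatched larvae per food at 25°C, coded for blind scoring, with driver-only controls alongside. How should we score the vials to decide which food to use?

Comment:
What we need from these vials is usable second instars, so we should ask whether a count on one chosen day would measure that. At 25°C the second instar normally lasts about a day. A food that rescues well could carry larvae into the third instar before we looked, while a partial rescue could leave them stalled in the second. Either would serve us if we caught them in time. Since we fix on collection anyway, repeated harvesting solves this, and later survival is irrelevant.

Staging by size would mislead us, because larvae short of ecdysone can keep feeding and growing without moulting. We should use the mouth hooks themselves, which have typically one tooth in the first instar and a few in the second, with the anterior spiracles as a guide in live animals. Any that retain both sets of hooks after a failed moult would make confusing teaching slides and should not count.

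We also have to consider what the line really is. Animals that arrest so early cannot breed, so ours presumably come from a cross or a conditional stock. If a parent carries a balancer, some hatchlings will lack the knockdown and moult on any food. The ethanol vials would expose that, but could not tell us which supplemented larvae were the right ones. Sterols already in the food worry us less, as they are common to all groups. Oxidation of 7-dehydrocholesterol could weaken it, but we are choosing a food as we actually prepare it.

We will therefore inspect the coded vials twice daily from about 24 hours after hatching, fix each second instar as it appears, and continue until no live first instars remain. The score is cumulative usable preparations per thirty larvae, and the highest mean across five vials wins. Our one precaution is to exclude any balancer carriers by a fluorescent marker at setup. We are confident in this score, and the trial may itself supply all fifty.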